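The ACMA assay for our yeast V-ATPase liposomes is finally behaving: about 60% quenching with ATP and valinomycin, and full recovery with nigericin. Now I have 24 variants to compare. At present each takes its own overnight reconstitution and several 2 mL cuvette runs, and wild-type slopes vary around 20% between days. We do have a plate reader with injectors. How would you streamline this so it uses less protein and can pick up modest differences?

I'd reconstitute in small parallel batches, move to the plate reader and normalise everything to wild type prepared alongside, which should cancel much of the daily variation.

Use one lipid batch for 100 to 200 µL reconstitutions, keeping the protein, lipid, detergent and any Bio-Beads in your current proportions. Twelve variants plus two independent wild types is a manageable night. Six rounds, with the groupings shuffled, gives three reconstitutions per variant.

Run 200 µL triplicates in black plates at your present concentrations, using a tenth of the protein per reading. Excite at 410 nm and read near 480 nm. Equilibrate with ACMA and valinomycin at a fixed temperature, record a baseline, inject MgATP and finish with nigericin. Read few enough wells together to sample every five seconds, and include a concanamycin control. Add nigericin by pipette, because it sticks to injector tubing.

Compare initial slopes, since the final quench saturates and hides differences. First check that halving the wild-type protein in the reconstitution roughly halves the slope, and reduce the loading if it doesn't. Check incorporation on a gel too, so that poor reconstitution isn't mistaken for poor pumping.

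Treat each reconstitution as one replicate. Differences below about 20% will probably need further repeats, ideally from a fresh purification. For interesting variants, measure concanamycin-sensitive ATP hydrolysis to distinguish slow turnover from uncoupling.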